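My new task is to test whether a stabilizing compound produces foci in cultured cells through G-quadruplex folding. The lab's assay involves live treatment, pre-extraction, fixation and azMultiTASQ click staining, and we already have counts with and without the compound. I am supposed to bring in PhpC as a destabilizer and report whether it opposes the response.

I must give PhpC an arm of its own and use that as the baseline for the combined treatment. Although it destabilizes G-quadruplexes, it can increase foci in this assay, by around 50 percent in nuclei and several times over in cytoplasm. Those extra foci could mask suppression if I simply compared the stabilizer with and without PhpC.

So I will run vehicle (V), stabilizer (L), PhpC (P) and both (PL), giving 20 µM PhpC an hour ahead of a four-hour, low-dose stabilizer treatment. For each compartment in each independent run, the mean counts give me two responses, L/V and PL/P. The first must be clearly greater than one. I will then test across runs whether log[(PL/P)/(L/V)] lies below zero.

Could I get that result trivially? An elevated baseline or merging spots could both produce it, so I will verify that PL − P falls short of L − V and look for crowding. Support for this approach is still slight, which is another reason to show P/V from my own cells.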